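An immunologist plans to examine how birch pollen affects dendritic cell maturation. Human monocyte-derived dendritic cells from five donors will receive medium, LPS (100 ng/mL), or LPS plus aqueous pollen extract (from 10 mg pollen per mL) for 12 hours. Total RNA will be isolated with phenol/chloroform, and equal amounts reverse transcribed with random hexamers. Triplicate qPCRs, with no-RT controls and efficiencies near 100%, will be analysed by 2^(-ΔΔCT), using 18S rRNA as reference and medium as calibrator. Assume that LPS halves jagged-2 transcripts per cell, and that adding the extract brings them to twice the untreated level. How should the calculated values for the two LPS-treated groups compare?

The calculation reports jagged-2 per unit of 18S, so it helps to follow both RNAs from the culture to the final ratio. They come from the same cells, are extracted together and are both copied by random hexamers, which do not need a poly(A) tail. Losses in extraction and differences in input therefore largely cancel, while your efficiencies and no-RT controls cover the main amplification concerns.

The first place this could go wrong is the amount of 18S per cell. Loading equal total RNA would conceal a change, because most of that RNA is ribosomal. However, ribosomal RNA is a large, long-lived pool, and these cells are not dividing. LPS might shift it modestly in 12 hours, but that shift would be shared by both LPS groups. To erase their fourfold difference, the extract itself would have to quadruple 18S per cell, which is implausible in that time.

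The other entry point is the pollen, since plant 18S is similar enough to amplify with some human 18S assays. Any that reached the tube would inflate the reference and lower the apparent jagged-2 in the extract group. But an aqueous extract leaves the grains and much of their RNA behind, released RNA faces nucleases in the extract and culture, and most of what remains is discarded with the medium. Plant RNA would have to equal the cells' own 18S just to halve the result, and a trace is far more likely.

You should therefore get about 0.5 for LPS alone and about 2 for LPS plus extract, with medium set to 1. Those correspond to ΔΔCT values of about +1 and −1, so the extract group should be roughly fourfold higher than LPS alone, a difference of two normalised cycles.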